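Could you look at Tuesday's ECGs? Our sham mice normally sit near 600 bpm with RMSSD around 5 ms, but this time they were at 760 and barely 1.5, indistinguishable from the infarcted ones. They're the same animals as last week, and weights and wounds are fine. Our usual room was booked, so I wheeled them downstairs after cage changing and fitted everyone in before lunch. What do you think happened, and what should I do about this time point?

Most likely the mice were stressed by the cage change, trolley ride and unfamiliar room. I haven't seen the traces, but 760 bpm is near a mouse's ceiling, where vagal modulation almost disappears and shams and infarcted animals look alike. A colder room or a hurried settling period would add to it. Normal weights and wounds make illness unlikely.

First check a few traces for correct R peak marking and your usual sampling rate. If those are fine, repeat the session this week in the usual room, at the usual hour, at least 48 hours after a cage change. Leave the cages undisturbed for 30 to 60 minutes beforehand, allow the full settling time and alternate the groups, over two days if necessary. Shams returning to about 600 bpm and 5 ms would confirm the explanation. If they stay fast, check the temperature and give them a few days of brief habituation.

Treat Tuesday's entire session as unsuitable for resting HRV, including the infarcted mice and any values that look normal. Keep the files, document the deviation and report the repeat under its true day after surgery. If the window has passed, leave the time point missing and use a mixed model.

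In future, change cages after recording, and if you must switch rooms, move the mice the day before.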